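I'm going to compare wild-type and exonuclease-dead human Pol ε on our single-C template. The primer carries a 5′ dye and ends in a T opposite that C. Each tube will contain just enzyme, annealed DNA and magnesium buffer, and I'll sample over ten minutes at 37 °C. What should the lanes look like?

Testing correction at one site can mislead if the enzyme makes an error there that it then carries forward. With dGTP missing and the other nucleotides plentiful, wild-type Pol ε can run past C like the dead enzyme, mainly by adding an A that possibly avoids removal. The evidence from different labs is mixed, so in extension assays C needs checking against A, G or T.

That route requires nucleotides, and your tubes have none. Nothing can be inserted or extended, so you are watching excision directly. Expect shorter products to accumulate with wild type, while the dead enzyme leaves the primer essentially intact. Go ahead with the substrate you have.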